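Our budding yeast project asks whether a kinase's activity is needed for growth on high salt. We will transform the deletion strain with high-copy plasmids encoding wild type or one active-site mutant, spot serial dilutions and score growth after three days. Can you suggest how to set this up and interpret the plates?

Most people would start with that single mutant and read poor growth as a need for catalysis. But an inactivating substitution can damage other functions too. In mammalian PKCα, two equally inactive mutants differ in their degradation and solubility after activation, probably because one binds too little ATP to keep a partner-binding shape. Laboratories do not all find the same thing, so test whether the choice of substitution matters for your yeast enzyme.

Build two inactive versions and verify their loss of activity. Asparagine and histidine at the catalytic aspartate are worth trying, without assuming that histidine is gentler here. Replace the high-copy plasmids with native-promoter constructs, and blot to confirm equal, roughly endogenous amounts. Spot both mutants beside wild type and empty vector. Also follow each protein's phosphorylation and turnover under salt, favoring the mutant that behaves normally.

Growth with either mutant means catalysis is unnecessary in that setting, but outgrowing wild type raises the possibility of a bypass. Should neither rescue, measure ATP binding and then try acute inhibition before claiming a catalytic requirement.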